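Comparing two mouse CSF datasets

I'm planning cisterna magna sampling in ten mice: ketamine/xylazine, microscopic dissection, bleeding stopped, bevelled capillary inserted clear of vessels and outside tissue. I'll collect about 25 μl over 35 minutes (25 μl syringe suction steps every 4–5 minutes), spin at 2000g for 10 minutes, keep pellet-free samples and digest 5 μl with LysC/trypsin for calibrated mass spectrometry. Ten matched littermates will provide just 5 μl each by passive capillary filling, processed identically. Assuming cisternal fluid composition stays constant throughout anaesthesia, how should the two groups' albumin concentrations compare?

I'll follow the albumin from the cisterna onwards. A mouse holds roughly 35–40 μl of CSF and makes about 0.3 μl per minute, so removing 25 μl is substantial. But if cisternal composition stays constant, early and late portions carry the same concentration, and pooling them changes nothing.

Could suction add albumin at the tip? Plasma is roughly 200 times richer, so 0.1% blood would add around 10%. Spinning removes the cells but leaves that albumin behind. However, a doubling would need nearly 1% blood, which gives an obvious red pellet. With bleeding stopped, the tip clear of vessels and tissue, and pellet-bearing samples rejected, I expect at most a small contribution.

Next, albumin could stick to the capillary and tube, or water could evaporate. Five microlitres holds roughly 0.5–1 μg of albumin, while the wetted surfaces might take tens of nanograms. That could lower the small samples by several percent. Evaporation pushes the other way and is slight in a narrow capillary or capped tube. After the spin, albumin remains dissolved, and both groups supply the same volume to the same digestion, so incomplete cleavage and peptide losses should match.

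I therefore expect about the same albumin concentration in both groups, with a ratio near one. The larger collection contains about five times as much albumin in total, but each 5 μl digest receives essentially the same amount.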